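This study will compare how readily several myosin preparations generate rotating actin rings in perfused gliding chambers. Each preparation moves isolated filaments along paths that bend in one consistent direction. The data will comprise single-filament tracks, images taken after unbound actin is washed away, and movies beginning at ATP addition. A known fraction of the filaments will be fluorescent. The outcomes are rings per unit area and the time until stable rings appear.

Actin density will be checked before any ring counts are compared. It will be calculated for every chamber as labelled count/(field area × labelled fraction), and the primary comparison will use chambers near 15 filaments/µm². Substantially denser chambers will be remade with less actin. Heavy loading postpones and reduces ring formation, apparently by sustaining flow-aligned streams, so pooling all chambers could make a loading difference look like a motor difference. Extended recording would not fully remove that bias.

Motor loading must lie on the curvature plateau. Fast preparations will be followed for 15–20 minutes and scored after ten, while slow ones will be allowed 60–90 minutes. Timings will come from one continuously observed field. A ring qualifies if its centre stays fixed and its predominant rotation matches the single-filament curvature.

Because support for the density target is narrow, any preparation lacking rings will be recalibrated before being reported as negative. Persistent streaming will prompt lower loading and a review of washing, and independent circling will prompt higher loading. Density will be reported beside every outcome.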